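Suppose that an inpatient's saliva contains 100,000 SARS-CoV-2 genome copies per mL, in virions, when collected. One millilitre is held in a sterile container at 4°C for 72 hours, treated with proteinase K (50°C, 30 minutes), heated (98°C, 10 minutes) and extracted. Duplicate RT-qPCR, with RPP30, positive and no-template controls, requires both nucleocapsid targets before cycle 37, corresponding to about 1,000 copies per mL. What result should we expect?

A false negative with satisfactory controls would point to loss of viral RNA before amplification. The positive control never experiences storage in saliva, and RPP30 can amplify from human DNA, so neither necessarily reveals such a loss. The question is whether it could be large enough. The sample starts 100-fold above the cutoff, a margin of about 6.6 cycles, so about 99% of the target would have to disappear.

Refrigeration is the first candidate. Saliva contains ribonucleases that quickly destroy free RNA, but these genomes are inside virions, shielded by an envelope and nucleocapsid protein. Losing 99% in 72 hours would require a half-life of about 11 hours at 4°C, whereas packaged coronavirus RNA generally persists for days in the cold with little change. The particles need not remain infectious, since only short stretches of RNA must survive. Storage is likely to cost a cycle or less, as a rough estimate.

The second candidate is the treatment that opens the virions. Released RNA could meet surviving ribonucleases, and ten minutes at 98°C causes some strand breakage. However, proteinase K digests much of the nuclease activity, and scattered breaks seldom fall within amplicons of only about 70 to 100 bases. Extraction then removes remaining enzymes and most inhibitors. Even a combined tenfold loss from storage and processing would leave the sample about three cycles inside the limit.

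The expected result is a clear positive, with both nucleocapsid targets detected in both duplicates. With efficient amplification, the threshold cycles should be about 30 to 31, perhaps reaching 32 with modest losses. RPP30 and the positive control should amplify, and the no-template control should remain negative. The three-day hold could matter for a specimen near 1,000 copies per mL, but is very unlikely to change this one.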